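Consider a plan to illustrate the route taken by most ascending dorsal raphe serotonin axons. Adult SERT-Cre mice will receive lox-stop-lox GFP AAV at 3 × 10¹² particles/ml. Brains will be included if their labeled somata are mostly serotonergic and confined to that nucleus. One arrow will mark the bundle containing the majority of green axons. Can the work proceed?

Viral spread into neighboring nuclei is the familiar objection, but the inclusion rule handles it.

The design also trusts a suppressed signal to vanish, as reaching experiments do when people told to stop aiming probably continue a little. Indeed, these vectors express in some neurons without Cre, whose axons could create a false terminal field.

To mislead, however, that remainder must be able to supply the feature being reported. In adults, with this vector type and titer, about nine tenths or more of labeled ascending axons are serotonergic. The remaining tenth cannot make up a bundle holding the majority, and no terminal field is being claimed. Proceed with GFP staining, and draw the arrow along the dominant bundle.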